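Can a marker pass its validation and still mislead you? Take CC1, an antibody for oligodendrocytes, the cells that wrap nerve fibres. It behaves well in uninjured mouse spinal cord. A day after injury, for reasons unknown, it can label nearby grey matter neurons too, and your count rises falsely. Exclusivity shown in one state of a tissue need not survive into another.

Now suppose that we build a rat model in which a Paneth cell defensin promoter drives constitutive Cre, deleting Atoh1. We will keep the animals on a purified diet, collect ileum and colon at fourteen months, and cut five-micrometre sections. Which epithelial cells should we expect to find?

You may want to answer, "Everything except Paneth cells." But you would be trusting the promoter as the microscopist trusts CC1, with age replacing injury as the changed state. Every lineage requiring Atoh1 is potentially exposed, so you could underestimate the loss and pin all its consequences on Paneth cells.

In mice, Defa4-Cre deletion of Atoh1 looks Paneth-specific at 6–10 weeks. From roughly six months, small intestinal goblet and enteroendocrine cells are depleted too, yet the colon keeps its own. That rests on scant evidence from inflamed animals, and the mechanism is unsettled. For our rats, then, an enterocyte-dominated ileum beside a normal colon is a suspicion. To settle it, stain both regions for lysozyme, MUC2 and chromogranin A, score tuft cells separately with DCLK1, and compare against age-matched controls, both in young adults and at fourteen months.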